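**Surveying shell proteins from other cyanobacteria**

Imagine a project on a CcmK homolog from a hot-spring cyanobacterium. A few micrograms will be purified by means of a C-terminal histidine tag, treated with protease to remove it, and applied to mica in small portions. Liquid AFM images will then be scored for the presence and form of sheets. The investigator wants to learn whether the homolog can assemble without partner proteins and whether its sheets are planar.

A quick verdict of "cannot assemble" could mistake poor attachment for inability, and "naturally planar" could mistake a preparation's shape for the protein's own. Synechocystis CcmK1 shows the risk. With a cationic C-terminal tag it forms dished mosaics on mica. After cleavage it requires magnesium and around eight times more protein, and its sheets are flat. Which form is native is unresolved, and the contrast must be checked in any homolog.

Provided the tagged homolog is soluble and intact, try it first. Adsorb 50–100 ng in 2 μL of 10 mM MES, 300 mM NaCl, pH 6.5, for 15–30 minutes, using neither magnesium nor fixative.

Next, compare tagged and cleaved samples in this buffer at 60 and 500 ng, with and without 5 mM magnesium chloride. Where both assemble under identical conditions, curvature confined to the tagged sample shows a tag effect, and both should be reported. Flattening by load or magnesium makes shape condition-dependent. If both assemble and shape is constant, either serves.

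Begin the survey with the tag attached, and reserve claims of natural planarity until untagged assemblies have been examined away from mica.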